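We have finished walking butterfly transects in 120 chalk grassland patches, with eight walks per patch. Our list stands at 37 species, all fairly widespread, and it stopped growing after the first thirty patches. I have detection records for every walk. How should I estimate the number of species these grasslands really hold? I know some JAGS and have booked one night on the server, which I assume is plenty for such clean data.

Your clean data may be exactly what makes convergence difficult. Fit a multispecies occupancy model augmented with all-zero species, where richness N sums the binary inclusion indicators. Use Beta(0.001, 1) for inclusion and normal priors with standard deviation about 2.25 for logit-scale community means. Cap N at the regional butterfly pool.

Run a pilot first. Draw occupancy ψ and detection p from its community distributions and average [1 − ψ(1 − (1 − p)^8)]^120, the chance of overlooking a species.

A result near zero warns that the indicators may barely move in JAGS. R-hat for N can then pass 1.5 or become infinite, and extra server nights may not help. Give the chains different starting indicators, assess hyperparameter convergence on its own, and view every N trace. A flat line at 37 does not establish certainty, so disclose any persistent sticking.

Had you missed over about 15–20%, mixing would probably be easier, but the estimate would be broad and often too high. Either way, compare priors and covariates, and check whether the fit implies a believable share of hard-to-see species.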